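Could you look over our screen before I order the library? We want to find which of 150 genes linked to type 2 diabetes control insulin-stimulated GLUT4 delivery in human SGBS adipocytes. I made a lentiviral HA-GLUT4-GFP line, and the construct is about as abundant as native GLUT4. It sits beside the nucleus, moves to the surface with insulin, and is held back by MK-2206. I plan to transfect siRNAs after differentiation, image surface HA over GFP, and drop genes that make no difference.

Hold the order until you know that this line responds to knockdowns as untransduced SGBS cells do. A reporter can pass all your checks and still miss most effects on native GLUT4, so you could discard real regulators. Matching native abundance also means doubling total GLUT4.

1. Differentiate both lines together and knock down about ten known regulators, including RAB10, STX16, TRARG1, STX6 and VPS45, alongside a non-targeting control. Confirm similar depletion. Do not depend on AKT1/2 or TBC1D4, whose knockdowns can mislead.
2. Give 0, 1 or 100 nM insulin for 20 minutes in bicarbonate-buffered medium. HEPES alone weakens the response.
3. Stain untransduced cells live, cold and without glucose, using an antibody to extracellular GLUT4, then fix. Try LM052 for human cells, and check that GLUT4 knockdown lowers its signal.
4. Stain surface HA in the reporter line and surface transferrin receptor (TfR) in both. Record total GLUT4 separately, because HA/GFP can conceal protein loss.
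5. For every line, cargo and dose, compute response = knockdown signal / non-targeting signal. Across genes, fit reporter-line response = intercept + slope × parental response.
6. Proceed if the GLUT4 slope is near one and the scatter matches replicate noise. If GLUT4 is flat while TfR is near one, the knockdowns work in both lines and the reporter is the problem. If both are flat, examine transfection and noise first.

Rescaling will not rescue poor agreement, so in that case screen the untransduced cells by antibody. That is the better choice anyway if staining works well. If it fails, use plasma membrane fractionation supported by glucose uptake.

The evidence for this problem comes from one construct in mouse adipocytes, and the panel will show whether yours shares it. Either way, retest any important negative on native GLUT4 before dropping the gene.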